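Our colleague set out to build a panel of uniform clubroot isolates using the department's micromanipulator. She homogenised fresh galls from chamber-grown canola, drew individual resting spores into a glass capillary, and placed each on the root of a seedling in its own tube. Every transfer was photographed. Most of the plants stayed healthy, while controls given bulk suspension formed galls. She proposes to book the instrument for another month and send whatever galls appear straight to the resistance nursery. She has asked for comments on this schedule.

The transfers were careful, but precise delivery does not make one spore likely to infect. Expect the great majority of such attempts to fail. The capillary would be better used, with a wider tip, to lift whole infected host cells. Each holds thousands of spores, enough to infect most pots. That may sound like a return to the original mixture, yet the resulting isolates are usually nearly pure. The likely explanation is that one genotype dominates a cell, although seedling infection may also narrow diversity.

I recommend the following procedure.

1. Grow the population on susceptible canola for about five weeks at 20°C. Section a gall to confirm dense, mature spores without decay. Four weeks is too early. Keep tissue for parental DNA.
2. Chop the fresh galls instead of homogenising them. Digest in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, with gentle shaking in darkness at room temperature.
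3. On an inverted microscope, select spore-filled cells with crisp edges. They will retain their original shape. Discard leaking cells and any with internal boundaries, which mark clumps.
4. Pass each through clean water drops until no free spores are visible, since these could carry other genotypes.
5. Vortex each gently with small beads in 100 µL of water for about 12 minutes. Give the suspension to three six-day-old susceptible seedlings sharing a pot, and harvest after five weeks.
6. Screen every isolate with SNP markers that show both alleles in the parent.
7. Sequence purified spores of parent and isolates to at least 40×. Apply the same filters throughout, such as depth ≥10 and minor-allele frequency ≥5%. Divide mixed SNPs by all called SNPs, accept about 1% or less, and re-isolate the rest.

Any single-spore galls need the same verification. Send the nursery several verified isolates per gall, because their races may differ. Support for this approach comes from one laboratory using Canadian strains in fresh, chamber-grown canola, so she should check establishment and purity in a small first batch.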